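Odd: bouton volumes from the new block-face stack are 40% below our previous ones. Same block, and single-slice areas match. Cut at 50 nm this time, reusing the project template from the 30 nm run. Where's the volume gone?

Almost certainly it has gone into the z calibration, with the template still assigning 30 nm to slices cut at 50 nm. Volume is summed area multiplied by slice thickness, and 30/50 is 0.6, which gives exactly your 40% shortfall while leaving the areas untouched.

Check the voxel size in the reconstruction project itself, since a template can override correct image metadata. You can also divide one bouton's reported volume by the sum of its profile areas. If that gives 30 nm, you have confirmed it.

Save a copy of the project, set z to 50 nm, regenerate any meshes and export the measurements again. Some programs store thickness per section, so make sure the change reaches all of them. You shouldn't need to retrace, but check that the annotations still sit on the images, as those stored in physical coordinates may need rescaling too.

For volumes alone, multiplying the existing values by 5/3 is enough. Surface areas, active zone areas, path lengths and 3D distances must be recalculated, because their errors depend on orientation. Also review inherited settings expressed in slices or voxels, such as smoothing and minimum object size. Each bouton now spans fewer slices, so an old size filter could discard the small ones.

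If the project already says 50 nm, look for 30 nm surviving in cached meshes, the export script or a spreadsheet. If those are clean, check the true cutting thickness in both stacks with the cylindrical mitochondria method. Take mitochondria running parallel to the block face, divide each diameter by the number of slices it spans, and average over a few dozen.

After correction, expect a little more scatter among the smallest boutons from the coarser sampling. It's worth checking any other projects made from that template, and putting the voxel size in its filename so that the mismatch is obvious next time.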